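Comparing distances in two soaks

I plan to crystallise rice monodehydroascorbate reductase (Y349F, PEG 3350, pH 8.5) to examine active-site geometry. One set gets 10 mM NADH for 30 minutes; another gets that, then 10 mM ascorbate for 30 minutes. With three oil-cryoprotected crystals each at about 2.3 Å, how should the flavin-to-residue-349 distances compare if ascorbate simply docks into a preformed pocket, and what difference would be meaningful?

A preformed pocket already has its side chains in place, so ascorbate should mainly displace water and leave residue 349 where it was. Could replacing tyrosine with phenylalanine mislead you by shifting that residue? Only the hydroxyl is lost, so the ring will probably sit much as before. More importantly, both sets carry the substitution, so any fixed offset cancels when you ask whether ascorbate moves the ring in these crystals.

The practical limit is precision. At 2.3 Å, well-ordered atoms have coordinate errors of roughly 0.2 to 0.3 Å. Refine all six structures in the same way, measure the same distance in each, such as flavin N5 to the Phe349 ring centroid, and use the spread within each trio as your yardstick, with omit density confirming bound ascorbate.

For simple docking, expect the two sets to agree within about 0.3 Å. A shift of roughly 0.5 Å or more, consistent across crystals and clearly exceeding their scatter, would be meaningful evidence of rearrangement.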